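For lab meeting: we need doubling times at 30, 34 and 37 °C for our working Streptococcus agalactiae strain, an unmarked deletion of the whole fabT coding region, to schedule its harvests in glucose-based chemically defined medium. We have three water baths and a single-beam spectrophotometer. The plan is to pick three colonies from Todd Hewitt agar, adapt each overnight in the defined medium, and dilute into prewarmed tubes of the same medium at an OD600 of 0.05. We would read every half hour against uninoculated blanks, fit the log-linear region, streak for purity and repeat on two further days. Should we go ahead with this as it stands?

I need doubling times that predict this strain's growth in this medium, so any cost of losing fabT is simply part of what I am measuring. FabT represses fatty acid synthesis genes, and deleting it should alter membrane composition without creating a need for supplied fatty acids. The altered membrane might make growth disproportionately slow at 30 °C, but that would also be true of the cultures we harvest.

Carryover from Todd Hewitt could boost early growth, although an overnight in defined medium followed by dilution leaves very little. Moving from the overnight to three different temperatures could produce unequal lags, but fitting only the log-linear region excludes them. Starting at 0.05 gives about three doublings before 0.4, and even with a 40-minute doubling time, half-hourly readings provide five points across that span.

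Temperature could also change chain length or cell size, and with it the relation between OD and viable count. A constant difference would leave the slope untouched, and for scheduling harvests by density, OD is the quantity I want anyway. Brief removal for reading will barely cool the tubes, the blanks handle drift in the single-beam instrument, and any slowing from acid accumulation will appear as curvature beyond the fitted region.

A faster-growing suppressor could take over an overnight, but three colonies on each of three days should expose a sporadic one as an outlier, while the purity streaks cover contamination.

I see no remaining risk likely to distort the harvest schedule, so we should go ahead as planned.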